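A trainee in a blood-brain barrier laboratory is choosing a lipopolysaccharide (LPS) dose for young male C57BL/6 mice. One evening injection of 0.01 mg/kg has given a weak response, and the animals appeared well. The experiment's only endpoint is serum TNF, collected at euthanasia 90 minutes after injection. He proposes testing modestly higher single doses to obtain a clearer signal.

**What would a hasty switch to two injections get wrong?** It would measure a different response, because prior LPS exposure can blunt TNF release.

**When does repetition help?** It helps when seeking brain fluorescein leak, where single doses can jump from ineffective to lethal. There, 2 mg/kg on two successive evenings may work, although mixed results across laboratories make a local pilot necessary.

**How should he proceed?** His endpoint is early serum TNF, which one nonlethal dose readily raises. He should compare modestly higher single doses with vehicle, as proposed.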